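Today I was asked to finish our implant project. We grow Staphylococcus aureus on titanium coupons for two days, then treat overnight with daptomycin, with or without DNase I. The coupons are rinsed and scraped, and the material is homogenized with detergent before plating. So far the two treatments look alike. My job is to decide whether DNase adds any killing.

Each count arises when a particle containing at least one live cell lands on agar and grows. So CFU = N/k, where N is viable cells and k is their mean number per colony-forming particle. Aggregates can outlast detergent and homogenization, and DNase could lower both N and k, leaving our counts flat.

I need four arms: vehicle (V), DNase (E), daptomycin (A), and both (C), with treatment fluids and rinses counted. In mean log10 units, a positive E − V would suggest dispersal. I will estimate (C − A) − (E − V) with its confidence interval, but a negative value supports added killing only if dispersal inflates counts similarly with and without daptomycin.

That makes microscopy of the homogenates my priority. If clumping differs, I will remove the daptomycin and briefly digest half of every sample, looking for a count plateau, matching particle sizes, and no harm to a dispersed control culture. These checks rest on reasoning, so I must validate them on our coupons. For now, I can claim neither failure nor hidden killing.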